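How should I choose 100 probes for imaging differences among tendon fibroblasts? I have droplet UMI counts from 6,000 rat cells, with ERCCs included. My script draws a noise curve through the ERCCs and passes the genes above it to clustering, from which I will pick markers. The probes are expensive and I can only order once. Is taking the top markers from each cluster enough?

Fix the gene filter first, because your clusters and probes depend on it. ERCCs can be much noisier in droplets than cellular transcripts, whose technical noise is roughly Poisson at a given depth. In a curve of the form μ + φμ², an unwarranted φ of 0.1 doubles the baseline at a mean μ of ten UMIs. You could discard the abundant genes that image best. Fitting the fibroblast genes instead would absorb biology.

Delete the spike-ins before computing cell totals N_i. From each gene's counts k_i across n cells, obtain the pooled fraction M = Σk_i/ΣN_i, then V = ΣN_i(k_i/N_i − M)²/(n − 1). Pure sampling gives V/M near one. Keep genes that beat repeated Poisson(N_i × M) simulations at your chosen false discovery rate, favouring ratios well beyond 1 + 0.01μ. Then recluster and pick markers.

Experience with this baseline is mixed across labs, so before ordering, verify that faint genes sit near V = M, ideally checking an RNA-only droplet control too.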